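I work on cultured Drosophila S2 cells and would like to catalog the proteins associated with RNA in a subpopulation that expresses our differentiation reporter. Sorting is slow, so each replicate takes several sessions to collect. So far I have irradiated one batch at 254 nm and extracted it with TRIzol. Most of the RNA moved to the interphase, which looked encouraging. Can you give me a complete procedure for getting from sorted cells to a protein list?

With so few cells, I would crosslink with 0.1% formaldehyde. Your RNA result says little about protein yield, because a few UV crosslinks can drag down a transcript while most of its proteins wash away. Mild formaldehyde recovers much more protein. That comparison rests on a small marker panel in human HEK293T cells, so test it on unsorted fly cells first.

1. Incubate cells in 0.1% formaldehyde in PBS for 10 minutes at room temperature. Quench for 5 minutes with 125 mM glycine. Do not assume that stronger fixation stays as clean.
2. Lyse up to about 50 million cells in 1 mL TRIzol, mix in 200 µL chloroform, and centrifuge. Retain the interphase and extract it twice more.
3. Precipitate with methanol. Take up the pellet in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and hold it at 95 °C for 20 minutes.
4. Once it is cool, add 2 µg RNase A/T1 for two hours at 37 °C, followed by another 2 µg overnight.
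5. Repeat the separation and precipitate the freed proteins from the organic layer.
6. Blot equal fractions of this pilot beside UV-treated, uncrosslinked and undigested versions. Known fly binders, such as SR proteins, should appear only after RNase, while actin and histone H3 should stay out. If formaldehyde passes and improves the yield, process your sorted cells.
7. After mass spectrometry, discard glycoproteins, which collect at the interphase regardless of RNA. Using reference lists of binders and non-binders, pick the enrichment threshold that maximizes the true-positive rate minus the false-positive rate. Be lenient against the uncrosslinked control, since proteins with RNA recognition motifs can come through without crosslinking.

Describe the catalog as RNA-associated proteins, because it may include indirect partners. Save UV for establishing that your most interesting candidates touch RNA themselves.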